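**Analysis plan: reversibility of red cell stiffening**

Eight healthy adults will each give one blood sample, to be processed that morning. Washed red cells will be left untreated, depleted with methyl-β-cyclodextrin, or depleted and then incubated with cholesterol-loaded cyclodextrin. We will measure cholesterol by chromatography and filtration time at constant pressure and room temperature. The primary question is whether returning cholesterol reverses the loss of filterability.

Conventionally, normal total cholesterol would certify the add-back. That criterion can pass cells that still lack their rim cholesterol domains and still filter poorly, inviting a false dismissal of cholesterol.

We will therefore also examine every arm by live confocal microscopy. Cells will be stained with cholesterol-binding mCherry-D4 (0.55 µM, 25 minutes, 20 °C), washed, attached to poly-L-lysine for four minutes and spread in new medium for four. A companion aliquot will receive BODIPY-sphingomyelin to mark central domains. A blinded scorer will record rim and central domains per visible face.

Complete repletion requires three measures to return to each donor's baseline: cholesterol content, domain counts, and rim domains as a proportion of all domains. As no validated thresholds exist, acceptance ranges will be locked beforehand using untreated replicates.

Samples recovering only content and central domains will be reported as such. If their haemolysis, volume and shape are normal, they will form a secondary comparison of amount against organization. That comparison is exploratory, since evidence is limited and a causal role for the domains is unestablished.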